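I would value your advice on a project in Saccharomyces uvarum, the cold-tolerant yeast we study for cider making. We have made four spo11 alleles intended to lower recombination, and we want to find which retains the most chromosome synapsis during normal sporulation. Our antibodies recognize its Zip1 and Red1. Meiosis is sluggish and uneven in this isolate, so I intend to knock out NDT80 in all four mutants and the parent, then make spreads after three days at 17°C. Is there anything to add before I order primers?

Skip the knockout, because it could make you choose the wrong allele. In S. cerevisiae, an extended cold arrest can lift certain severe spo11 mutants from occasional fragments of synaptonemal complex to some synapsis in nearly all nuclei, yet leave others much as they were. The parent would give no warning, as it has little to gain. That evidence comes from a single slow background, so treat it as a plausible risk in your species.

Let the Red1 antibody deal with the uneven timing. Sporulate isogenic homozygotes with functional NDT80 at a constant 17°C, and sample each over time to locate its peak of Red1 staining and synapsis. At that point, examine 100 or more Red1-positive nuclei, however many spreads it takes. Count a nucleus as synapsing only if it has at least two Zip1 lines. Divide that count by the Red1-positive total, and note what proportion of the synapsing nuclei have lines throughout.

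Choose an allele that also leads just before and after the peak, and check that synapsis roughly follows physical crossover measurements at 17°C. To learn whether arrest rescues your mutants, test knockouts separately beside these strains.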